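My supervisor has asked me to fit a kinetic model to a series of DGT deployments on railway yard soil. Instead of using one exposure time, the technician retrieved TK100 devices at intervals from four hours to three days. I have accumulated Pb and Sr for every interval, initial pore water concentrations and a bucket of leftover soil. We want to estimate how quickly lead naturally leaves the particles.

I need to repeat the series with Chelex before fitting anything for Pb. TK100 sheds protons while binding metals, which probably drives extra Pb into solution. My model would mistake that for natural desorption, however smooth the curve looked.

I'll match the original conditions, calculate R = cDGT/csolution at each time and fit the Chelex curve. Rescaling won't rescue the old one, because the excess is soil dependent, around three to ten times over a day, and may vary with duration. The existing series gives me Sr data and a ceiling for Pb.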